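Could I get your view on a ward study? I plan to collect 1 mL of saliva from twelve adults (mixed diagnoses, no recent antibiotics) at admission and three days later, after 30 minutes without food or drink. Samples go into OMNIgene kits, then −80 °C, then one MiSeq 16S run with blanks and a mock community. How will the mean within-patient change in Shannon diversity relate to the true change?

The first thing I would consider is what the kit does besides preserving DNA. Its stabiliser stops growth and nuclease activity, but it also lyses fragile cells, and freezing and thawing add to that. If you pelleted the samples and discarded the liquid, you would preferentially lose their DNA. Extracting from the whole, well-mixed sample with bead beating avoids this. The admission samples spend three extra days in storage, which is negligible for stabilised, frozen DNA. The preservative also retains DNA from dead bacteria, but saliva is swallowed and replaced far too quickly for that to mask a three-day change.

Next, tubes and extraction reagents contribute a little bacterial DNA, and carried-over stabiliser can inhibit PCR. A millilitre of saliva holds roughly a hundred million bacteria, so contaminants would need to be thousands of times above usual levels to move Shannon diversity appreciably. Normal purification removes the stabiliser, and your blanks and library yields would expose either problem.

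Finally, lysis efficiency, primer matching and 16S copy number favour some taxa over others. Because Shannon diversity is nonlinear, these biases do not cancel exactly on subtraction. However, reversing a real change would generally require it to be very small or concentrated in poorly recovered taxa. The dominant oral genera are recovered reasonably well by standard methods, both samples come from the same mouth, and a single run removes between-run differences.

I would therefore expect the measured mean change to track the true change in direction and approximate size, with no substantial artefact from this handling. Extract each pair together and compare at equal read depth. With twelve patients, the main limit is precision: if individual changes have a standard deviation of roughly 0.3, the 95% interval will be about ±0.2 Shannon units.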